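A mutant fruit fly that survives once its named gene is restored is easily mistaken for a fully repaired animal. Where one RNA encodes two proteins, however, a point mutation can deplete both, possibly by destabilising the message. The rescued fly still runs short of the second.

Likewise, a gene whose expression shifts after a nearby noncoding deletion seems to have lost a regulator. Yet the deletion may also remove transcriptional stop signals, letting stray RNAs run into the gene and possibly causing the shift. Both lesions reach further than their labels suggest.

Worked case.

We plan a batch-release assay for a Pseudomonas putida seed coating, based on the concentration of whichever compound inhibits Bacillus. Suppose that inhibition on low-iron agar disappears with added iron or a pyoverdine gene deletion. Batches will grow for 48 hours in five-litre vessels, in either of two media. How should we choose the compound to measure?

Here too a lesion's label invites an explanation, although anything dependent on the same apparatus may be lost alongside its target. Pyoverdine is the named product, and another antimicrobial could be the counterpart of the fly's second protein or the missing stop signal. A pyoverdine assay could then pass inactive batches.

In this species, disabling pyoverdine synthesis can indeed abolish a separate inhibitor, for reasons still unsettled. Iron shuts down the same pathway, so the two observations establish only dependence on that pathway. Before choosing a marker, test HPLC-checked pyoverdine against Bacillus at batch concentrations, with iron-saturated and solvent controls. Measure pyoverdine and activity from both media, using one assay agar. If realistic doses act weakly, or pyoverdine is plentiful in inactive cultures, release batches by bioassay while fractionating to find the active compound.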